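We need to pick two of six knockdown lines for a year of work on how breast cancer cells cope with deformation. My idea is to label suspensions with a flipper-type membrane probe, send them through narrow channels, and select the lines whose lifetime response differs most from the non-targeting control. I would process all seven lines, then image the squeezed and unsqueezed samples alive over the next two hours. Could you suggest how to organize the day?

Each lifetime comes from the packing of lipids around the probe, which changes as a cell recovers from squeezing. In suspended MCF-7 cells, fixation after one minute catches a rise of about a tenth, whereas fixation ten minutes later catches none. Your ranking could therefore depend on each line's place in the queue.

Spend the morning checking whether fixed samples can serve for your lines. Split live-stained cells from each between 1× and 0.5× PBS. Image half of each sample alive and fix the other half at that same moment.

Wherever the diluted cells read longer both ways, fix aliquots one minute after squeezing and again ten minutes later, alongside unsqueezed cells. Use 4% paraformaldehyde for 15 minutes at room temperature and rinse twice. Image the equator, take the photon-dominant lifetime from a two-exponential fit, and divide by that line's identically fixed, unsqueezed value.

If any line fails the check, compare it with the non-targeting line live, with the chip on the stage. If all pass, choose the two whose one-minute ratios differ most consistently from the non-targeting ratio.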